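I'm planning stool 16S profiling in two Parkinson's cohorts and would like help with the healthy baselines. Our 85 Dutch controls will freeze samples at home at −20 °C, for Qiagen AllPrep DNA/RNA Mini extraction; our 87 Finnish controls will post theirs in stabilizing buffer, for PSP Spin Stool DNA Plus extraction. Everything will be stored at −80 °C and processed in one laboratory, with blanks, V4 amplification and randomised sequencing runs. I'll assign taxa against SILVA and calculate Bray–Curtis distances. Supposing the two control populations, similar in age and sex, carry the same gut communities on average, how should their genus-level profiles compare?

Let's follow the same stool down both routes. On the Dutch side, we freeze it, which stops growth, although ice and thawing also damage cells. On the Finnish side, it spends days in a buffer that suppresses growth and protects DNA, but also begins lysing cells. Preservation alone usually shifts profiles modestly, and later storage at −80 °C cannot undo that.

Then we extract. AllPrep relies on guanidinium lysis plus whatever mechanical disruption we add, while PSP uses its own buffer, heat, proteinase K and an inhibitor adsorbent. Besides purifying DNA, these steps select whose DNA we recover. Bacteroides opens easily, whereas Bifidobacterium, Blautia and other thick-walled organisms need harsher treatment. Such differences can shift individual genera severalfold, enough to rival or exceed a Parkinson's association. Because we measure proportions, under-recovering one group also inflates the others.

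Would our controls remove this? Blanks detect added DNA but cannot reveal unopened cells, and randomised sequencing comes after the bias has arisen. Every Dutch sample takes one route and every Finnish sample the other, so we cannot separate method from country statistically.

We should therefore expect systematically different genus profiles despite identical underlying communities, with a detectable Bray–Curtis shift between overlapping groups. The direction for each genus depends on the exact lysis steps and needs testing. Ideally, we would use one collection method and one bead-beating extraction throughout. Otherwise, we should split roughly 20 stools across both complete workflows to measure the bias, compare patients only with identically handled controls from their own cohort, and then combine the within-cohort effects.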